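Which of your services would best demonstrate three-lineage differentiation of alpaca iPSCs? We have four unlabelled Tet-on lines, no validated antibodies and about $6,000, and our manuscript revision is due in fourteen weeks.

Your best fit is a teratoma assay with pathologist-scored H&E, which can identify all three germ layers without antibodies or labels.

Subject to a quote, I'd put your best two lines into four to six NSG mice each. Allow two weeks for setup, up to nine for growth and withdrawal, and two for histology, leaving one spare. If the lines need dox to self-renew, even established grafts may regress without it, so continue until they approach 10 mm, then withdraw for about a week. Timing is uncertain in alpaca, so measure daily and collect sooner if they shrink to 5 mm. Alpaca-specific PCR can support graft origin.

Because grafts may fail or be too immature to score, run embryoid bodies from all four lines in parallel for two to three weeks, with RT-qPCR for two or three markers per layer. Make that the main assay if ethics approval would delay injection.

Please send us the reviewer's wording and tell us how the lines behave without dox.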